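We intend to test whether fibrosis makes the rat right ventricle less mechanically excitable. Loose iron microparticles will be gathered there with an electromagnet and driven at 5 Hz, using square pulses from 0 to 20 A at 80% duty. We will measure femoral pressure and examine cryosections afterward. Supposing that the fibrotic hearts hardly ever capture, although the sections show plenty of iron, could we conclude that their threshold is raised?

Before interpreting a failure, work out how long the stimulator has to reset. A device that delivers repeated blows needs time to back off after each one. When the next pull arrives too soon, tapping turns into leaning, and even a fully responsive target may stay quiet.

At 80% duty, your particles get only 40 ms of rest. That nearly abolishes capture in rats without fibrosis, probably because the particles cannot loosen enough to accelerate into the wall again. Abundant iron would be expected too, since short gaps favour retention. Your result would therefore say nothing about threshold, and you could end up blaming the disease for the timing of the coil.

Reverse that timing so that the field is absent for most of the cycle: 20 A for 40 ms, then zero for 160 ms. You will lose some particles, which is the price of pacing at all. Include sham animals with the same dose, field and gradient, and score synchronized pressure beats from the first pulse, since even successful capture fades after roughly 4–20 seconds. Consider reduced excitability only if the shams follow these brief, fully released pulses and comparably loaded fibrotic hearts do not.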